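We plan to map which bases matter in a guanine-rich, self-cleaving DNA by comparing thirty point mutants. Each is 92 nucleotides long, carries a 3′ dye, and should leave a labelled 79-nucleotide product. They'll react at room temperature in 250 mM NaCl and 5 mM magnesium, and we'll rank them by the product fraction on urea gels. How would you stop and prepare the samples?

Your ranking assumes that everything in one place is one substance. When two species happen to migrate alike, their signals add, and the expected one looks too plentiful. Analysts meet this when free plasmid and DNA-loaded lipid particles emerge from a capillary together, making the free DNA seem more abundant than it is.

For you, the extra signal could come from full-length DNA in a compact shape. Dead mutants might look active, and a mutation that merely prevents compaction might appear to mark a catalytic base.

Some guanine-rich strands do exactly this when reaction salt reaches the urea buffer. They fold within minutes of cooling, survive the denaturing run and travel with the product, which is how non-catalysts can take over selections. EDTA alone may not prevent it, because enough sodium can support folding by itself.

Stop each sample with 10 mM EDTA, then ethanol-precipitate and wash with 70% ethanol. Resuspend in 7 M urea and EDTA, with no added salt. Heat at 90 °C for five minutes, in batches small enough to load immediately. Before ranking anything, put a second dye on the parent's 5′ end and confirm that it leaves on a separate 13-nucleotide fragment.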